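Dear colleague,

A hasty reader, seeing enzyme-deficient beetle larvae survive when fed the missing digestive enzyme, would put it all down to digestion. But boiled enzyme helps too, probably because it is easily reached protein. Likewise, when a sugar is used to turn on a replacement gene in mutant bacteria, recovery seems to prove the gene's role. Yet the sugar can restore the lost trait in cells that never received the gene. In both, something supplied along with the intended activity earns part of its credit. Now consider your proposal.

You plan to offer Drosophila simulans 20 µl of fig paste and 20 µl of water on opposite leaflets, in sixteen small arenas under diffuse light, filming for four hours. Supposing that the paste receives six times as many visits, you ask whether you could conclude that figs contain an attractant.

Your treatment also brings more than its chemistry, and whatever the control lacks gets folded into the difference. Fig compounds stand where catalysis and the gene stood, and a lasting, damp mound is your extra protein or sugar. In D. suzukii, plain agar can beat water by about the margin you imagine. That is only grounds for suspicion in your species, but you might end up hunting an attractant that doesn't exist.

You could conclude only that paste gets more visits than water. To go further, pair it directly with 20 µl of additive-free agar, trying 1–2% and checking that it lasts four hours. In separate arenas, offer agar against water. If agar wins there and fig fails to beat agar, report that attraction beyond a non-nutritive droplet hasn't been shown.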